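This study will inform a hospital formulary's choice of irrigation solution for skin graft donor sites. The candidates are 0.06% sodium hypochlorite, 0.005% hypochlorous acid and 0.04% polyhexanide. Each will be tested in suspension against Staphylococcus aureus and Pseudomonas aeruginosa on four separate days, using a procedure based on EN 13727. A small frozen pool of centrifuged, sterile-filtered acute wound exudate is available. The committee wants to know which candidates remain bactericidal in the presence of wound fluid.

**Primary analysis.** Products will be compared by log10 reduction under a peptide-rich, low-albumin load. Bacteria will be suspended in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). One volume will stand for two minutes with one volume of 3 g/L bovine albumin before receiving eight volumes of product, leaving 2 g/L peptone and 0.3 g/L albumin. Neutralization will follow at 1, 5 and 15 minutes.

**Secondary analysis.** Standard loads will indicate load sensitivity only. Clean conditions overrate dilute chlorine, probably because they lack exudate's chlorine-consuming peptides. Albumin with erythrocytes can underrate it despite matching exudate's protein content.

**Agreement.** Because the recipe has little validation, exudate will replace albumin in paired tubes inoculated from standard diluent. For a partially killing product, artificial-load minus exudate reductions will be plotted against pair means. We will report mean bias, its confidence interval and limits of agreement (mean ± 1.96 SD). A wide interval spanning zero will be considered inconclusive.

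**Scope.** Conclusions will exclude bleeding sites, biofilms and undiluted exudate.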